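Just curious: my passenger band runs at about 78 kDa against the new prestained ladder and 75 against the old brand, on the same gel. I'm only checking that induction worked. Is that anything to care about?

No, that's normal. The attached dyes change how prestained markers migrate, and each manufacturer calibrates them differently, so a 3 kDa disagreement at that size is unremarkable. If the band is near the expected size and is absent or much weaker in the uninduced lane, your induction worked. Just note which ladder you used so the shift doesn't puzzle you later.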